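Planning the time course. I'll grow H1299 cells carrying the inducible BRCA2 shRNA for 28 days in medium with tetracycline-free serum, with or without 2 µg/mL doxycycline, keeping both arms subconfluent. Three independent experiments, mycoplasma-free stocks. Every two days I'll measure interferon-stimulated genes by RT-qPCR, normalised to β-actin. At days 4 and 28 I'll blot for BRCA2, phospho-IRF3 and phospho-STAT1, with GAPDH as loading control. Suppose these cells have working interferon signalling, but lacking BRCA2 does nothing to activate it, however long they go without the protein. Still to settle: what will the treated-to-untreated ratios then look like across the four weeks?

Only the doxycycline arm expresses the hairpin, and it does so for four weeks. Some shRNAs can stimulate innate RNA sensors regardless of their target, so I should consider whether the hairpin could build up and switch on interferon genes by itself.

For that to happen, it would have to be a good sensor ligand or reach a level that overwhelms normal processing. A standard hairpin has a stem of roughly 19–29 base pairs, far shorter than MDA5 needs and too short to activate PKR efficiently. Dicer converts it into a small duplex with overhangs that RIG-I recognises poorly. Nor will it keep accumulating. The RNA turns over and is diluted at every division, so it should reach a steady level within the first several days. Even if BRCA2 loss slows growth, that would shift the plateau only modestly. An unusually stimulatory hairpin would be expected to show itself in the first week, and there is no particular reason to think this is one. A slow rise caused by weeks of hairpin build-up is unlikely.

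The other conditions also favour a quiet baseline. Both arms stay subconfluent, the stocks are free of mycoplasma, and 2 µg/mL doxycycline is an ordinary induction dose that is not expected to provoke a substantial interferon response. Shared drift from passaging or serum will largely cancel because each treated sample has a time-matched control.

I therefore expect the treated-to-untreated ratios to stay near 1 from day 2 to day 28. Individual points may wander between roughly 0.7 and 1.5, more for barely expressed genes, but there should be no sustained trend across the three experiments. The blots should show BRCA2 strongly reduced with doxycycline at days 4 and 28, while phospho-IRF3 and phospho-STAT1 remain at the same basal level in both arms relative to GAPDH.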